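You might skim a subtractive hybridization protocol and conclude that time is free. The method enriches sequences that distinguish two samples, and prolonging its first annealing sharpens the enrichment. But it also consumes the unpaired strands required next, so the library can fail altogether.

Or take gene delivery by bacterial mating. Piling on donors can reduce the number of edited recipients, because repeated mating kills them. In each case, the thing that makes a step work becomes a liability in excess.

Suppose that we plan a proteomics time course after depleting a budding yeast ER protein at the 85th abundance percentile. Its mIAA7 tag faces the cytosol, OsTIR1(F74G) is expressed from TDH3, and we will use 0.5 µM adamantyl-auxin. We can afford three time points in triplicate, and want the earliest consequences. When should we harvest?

Our counterpart to long annealing and surplus donors is that very powerful promoter. The resemblance is one of pattern only, but the risk is real: the baseline could be partly depleted and the later samples incompletely depleted, shrinking every contrast.

So settle the strain before the schedule. TDH3 gives no advantage over the moderate ADH1 promoter, and can worsen both ends of the experiment. Switch to ADH1, and don't expect to wait longer. A protein of this abundance can fall by about 90% in 30 minutes and over 95% in 60. Verify that in a pilot, then harvest at 0, 30 and 60 minutes.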